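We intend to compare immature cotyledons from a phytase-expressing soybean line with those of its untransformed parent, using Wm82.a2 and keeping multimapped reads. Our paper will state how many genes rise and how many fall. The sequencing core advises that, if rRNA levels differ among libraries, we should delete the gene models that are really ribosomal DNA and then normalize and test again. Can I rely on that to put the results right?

You can rely on it to take those models off your list, and it is the first thing to try with uneven rRNA levels. A benefit for the other genes has not been established. Separating the models matters regardless, because they pass routine filters and can account for a quarter to a third of the falling genes. Find them by matching your hits to nuclear and organellar rRNA sequences, review doubtful matches, and retain ribosomal protein genes as a distinct group. Save the original list, and publish the rising and falling totals both including and excluding the rDNA models.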